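Protein blots are used to measure how much of the lipid carrier ApoE cells secrete. One antibody, WUE-4, undersells the secreted form, possibly because attached sugars hide its binding site. Comparing samples with and without sugar removal exposes the shortfall. Any antibody can give a low reading when its target is present but obstructed.

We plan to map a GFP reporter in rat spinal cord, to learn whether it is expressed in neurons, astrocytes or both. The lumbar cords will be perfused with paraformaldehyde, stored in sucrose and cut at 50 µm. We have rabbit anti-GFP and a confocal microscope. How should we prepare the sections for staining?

This plan compares cell types through a single antibody after chemically modifying its target, so the population nearest the detection limit could vanish. Aldehyde crosslinks would take the place of the sugars, though they call for a different treatment. Broad expression might then pass for neuronal specificity.

In fixed mouse brain, GFP-expressing astrocytes can stain weakly beside bright neurons, probably through masking. For rat cord this is only a suspicion, so test it. Before blocking, heat every second section to 80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine. Co-stain both sets for cell markers and image them identically. Adopt heating if more astrocytes show GFP while heated transgene-negative cord stays dark.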